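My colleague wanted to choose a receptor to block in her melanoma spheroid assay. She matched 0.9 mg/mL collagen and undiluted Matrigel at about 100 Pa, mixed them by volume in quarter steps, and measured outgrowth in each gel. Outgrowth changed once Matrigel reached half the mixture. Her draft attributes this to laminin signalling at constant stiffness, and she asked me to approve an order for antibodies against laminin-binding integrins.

The order should wait, because outgrowth changed just where the gels probably soften. Such blends tend to keep their stiffness at 25% Matrigel and fall below both pure gels at 50–75%, as dilution and lost fibril connections outweigh reinforcement. Laminin is therefore only one possible cause. Support for that exact range is slim, so she should measure G′ in triplicate for every blend. She should then fix final collagen using a stronger stock, recheck stiffness, which may now rise, and repeat the assay before choosing a receptor.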